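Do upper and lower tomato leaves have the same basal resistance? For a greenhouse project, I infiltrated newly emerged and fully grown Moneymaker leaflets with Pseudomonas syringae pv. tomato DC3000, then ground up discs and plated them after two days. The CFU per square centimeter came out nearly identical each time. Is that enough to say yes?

Counts like these arise either when defenses are equal or when the bacterium overcomes the stronger one. DC3000 can do the latter in Arabidopsis, probably because coronatine suppresses salicylic acid signaling. Findings differ among labs and may not carry over to tomato, so test it. Infiltrate both leaflet ages with matched doses of DC3000 or an existing coronatine-deficient derivative, plate at zero and 48 hours, and test the age × strain interaction on log counts. An age gap appearing only with the derivative points to resistance your first assay concealed.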